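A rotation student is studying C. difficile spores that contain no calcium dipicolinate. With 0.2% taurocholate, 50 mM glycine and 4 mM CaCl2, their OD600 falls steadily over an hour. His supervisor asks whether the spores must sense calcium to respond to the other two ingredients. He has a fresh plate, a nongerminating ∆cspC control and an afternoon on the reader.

Question 1. How should he prepare the minus-calcium wells, and why?

He should leave out CaCl2 and otherwise use the same untreated reagents. Spores appear to require low-micromolar calcium to complete germination, far less than serves as a co-germinant. Making the wells as calcium-free as possible would remove that support too, so failure would say nothing definite about sensing.

Question 2. How can he investigate the smaller requirement?

In another set of wells, he should vary EGTA over 0–50 µM, concentrating on 2–10 µM. Taking the first dose that mostly blocks the response, he should run four conditions: neither additive, EGTA only, equimolar CaCl2 only, and both. A separate requirement is supported if matched calcium relieves some inhibition while having no effect alone.

Question 3. What could he conclude if the untreated, unsupplemented spores germinate?

Once he has allowed for settling with ∆cspC and confirmed any weak response microscopically, he can call the calcium signal dispensable. He cannot call germination calcium-independent, because traces remain. Their proposed cofactor function is still an inference.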